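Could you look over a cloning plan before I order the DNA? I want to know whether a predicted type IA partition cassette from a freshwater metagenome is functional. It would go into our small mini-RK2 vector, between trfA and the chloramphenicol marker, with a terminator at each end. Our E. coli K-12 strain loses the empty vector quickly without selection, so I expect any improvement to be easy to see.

Add lacIq to the backbone and order the cassette with a symmetric, high-affinity lac operator at each end. You need both changes, because the host's LacI supply cannot be trusted to keep the operators occupied.

ParB spreads outward from parS, straight past terminators, and could silence trfA or your marker. That can cancel the benefit of partition. Abundant bound LacI is there to stop it, and can turn heavy plasmid loss into retention by most cells.

Enclose the promoter, whole operon and parS, with a cloning site just inside each operator. Keep the origin, trfA, marker and any reporter outside. Use media free of lac inducers.

Prepare the vector with and without the cassette, each with and without lacIq. Grow three independent cultures of each without antibiotic, and score the plasmid-bearing fraction of colonies from nonselective plates at 0, 20 and 40 generations. Check copy number by qPCR.

Keep all four constructs, since the roadblock has had little testing. Stabilization that depends on lacIq suggests that spreading was concealing a functional cassette.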